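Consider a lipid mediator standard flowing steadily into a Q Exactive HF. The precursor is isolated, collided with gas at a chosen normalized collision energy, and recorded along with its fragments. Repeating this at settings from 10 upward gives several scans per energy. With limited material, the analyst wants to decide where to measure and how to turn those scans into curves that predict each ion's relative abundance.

1. Raw signals rise and fall with the ion supply. Extracting each ion within 5 ppm and dividing by the scan's summed intensity largely cancels this, leaving a fraction governed by the energy applied.

2. It is tempting to assume that this energy follows the setting E all the way down. Suppose instead that it has a floor at E₀. The observed fraction is then f(max(E, E₀)), which is constant for every setting below E₀. Mediator curves on the HF often look like this, with E₀ near 18. The floor is an unproven explanation, and the value needs rechecking for other masses, charges and instruments.

3. Constancy supplies the test. Acquire replicates at 10, 18 and 20. Equality of 10 and 18 within scatter makes intervening points redundant, inequality calls for lower points, and equality through 20 puts E₀ higher.

4. One point therefore describes the whole plateau, while the earliest observable changes lie just past it. For E₀ near 18, this leads to a design such as 10, 18, 20, 22, 24, 27, 32 and 40.

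5. Above E₀, fragments typically grow and then decline as they break further. A convenient empirical shape is

   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)),

   with scale s, shift δ, position μ and width σ. It cannot reproduce a flat shelf followed by a bend, so omit points below E₀. Its four unknowns demand more than four distinct energies, and the plateau supplies at most one.

6. Nonlinear fits can stall in local minima. For each ion, start bounded Levenberg-Marquardt least squares from a grid, require σ > 0 and E+δ > 0, and select the smallest Akaike information criterion. Check residuals versus energy for patterns at either end.

7. The fit describes only E above E₀. A crossover already passed on the plateau is consequently unresolved, and a shared assay energy is found by maximizing the product of the fragment curves above E₀.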